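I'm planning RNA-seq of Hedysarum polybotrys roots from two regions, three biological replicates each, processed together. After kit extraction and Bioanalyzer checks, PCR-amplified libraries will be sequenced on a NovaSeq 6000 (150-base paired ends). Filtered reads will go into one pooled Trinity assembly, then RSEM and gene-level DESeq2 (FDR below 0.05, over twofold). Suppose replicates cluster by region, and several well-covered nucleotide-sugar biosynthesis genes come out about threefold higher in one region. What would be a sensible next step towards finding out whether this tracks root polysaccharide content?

My first question is whether the threefold differences could come from the assembly. Plants from two regions may carry different alleles, and Trinity can split divergent copies into separate genes, making one look regionally elevated. Pooling the reads and counting at gene level should absorb ordinary variation, and several well-covered genes are unlikely all to split in the same direction. A quick search for near-identical contigs with the opposite pattern would settle it, so I'd expect the expression result to hold.

I then wonder how closely these transcripts should follow polysaccharide content. Nucleotide sugars also feed cell walls and glycosylation, and RNA reflects the time of harvest, whereas polysaccharide accumulates over seasons. That could weaken the relationship considerably, which is why I need to measure the product. In a storage root, starch and free sugars could dominate a total carbohydrate assay, so I'd remove them first.

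My next step would be to measure polysaccharide per gram of dry weight in the same roots, setting aside matched tissue now. I'd wash the powder with 80% ethanol, extract with hot water, digest starch, precipitate with ethanol and run a phenol-sulfuric acid assay, adding monosaccharide composition to see whether the sugars match the enzymes involved. If content is higher in the region with higher expression, I'd extend the assay, with RT-qPCR of the candidates, to more plants of matched age and harvest stage. Six samples in two clusters mostly restate the regional difference, so a relationship within regions would be the stronger evidence that expression tracks content.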